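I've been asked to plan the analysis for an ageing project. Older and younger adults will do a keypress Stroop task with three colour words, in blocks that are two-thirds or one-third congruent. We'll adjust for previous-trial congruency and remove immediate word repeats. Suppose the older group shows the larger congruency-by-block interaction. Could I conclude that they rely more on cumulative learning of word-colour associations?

I'd be ranking groups on a derived number without knowing everything that feeds it. Any side ingredient that one group has more of gets credited to the headline property. Evolution experiments meet this when brief, unshared mutations lower the overlap between replicate populations, making one treatment look less repeatable although its lasting changes are just as parallel.

My side ingredient is the benefit of answering a word the same way as last time. In the two-thirds block, that opportunity arises on two thirds of congruent trials and one sixth of incongruent ones. In the other block, the rates are equal. Half the benefit thus enters the interaction, and if older adults benefit more, I'd mistake one remembered episode for accumulated learning.

So I couldn't conclude that yet. Words retrieve their latest response across intervening trials, and neither planned safeguard covers this. It can explain the whole interaction, but the evidence across labs is mixed, so I need to check. Before removing trials, I'll trace each word to its last occurrence within participant and block, and code response match as ±0.5. Then I'll add match, with a separate slope for each age group, and see whether the age difference survives.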